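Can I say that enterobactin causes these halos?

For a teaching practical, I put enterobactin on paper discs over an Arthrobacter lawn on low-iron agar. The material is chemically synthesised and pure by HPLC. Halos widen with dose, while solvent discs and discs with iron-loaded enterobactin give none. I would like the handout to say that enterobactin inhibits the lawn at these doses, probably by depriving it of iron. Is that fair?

Your enterobactin is synthetic and pure, so no other bacterial product reaches the discs. Attribution becomes a problem when a living producer loses its activity after a siderophore gene is deleted or iron is added, because either change may also shut off a different antimicrobial. Your experiment has no producer and no pathway to shut off. You applied a known compound, saw a dose response and ruled out the solvent. The loss of activity on iron loading supports iron deprivation, so go ahead with the sentence as written.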